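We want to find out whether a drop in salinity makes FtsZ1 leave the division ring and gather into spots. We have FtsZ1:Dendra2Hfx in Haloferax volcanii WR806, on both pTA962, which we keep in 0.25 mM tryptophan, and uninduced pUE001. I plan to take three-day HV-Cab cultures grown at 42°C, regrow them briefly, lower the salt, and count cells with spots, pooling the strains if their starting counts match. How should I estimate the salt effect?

First get a baseline without foci, or leftover spots will obscure any new ones. Matching counts won't justify pooling. Most stationary cells of both strains have foci, but pUE001's several small spots are about ten times weaker than pTA962's single focus and vanish within 12 hours of regrowth, when pTA962 foci are still common. Use only pUE001, never add tryptophan, and regrow for 12 to 18 hours. Then split the culture into normal and reduced salt, and estimate the effect from differences in spot frequency and brightness at fixed settings, excluding normal rings.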